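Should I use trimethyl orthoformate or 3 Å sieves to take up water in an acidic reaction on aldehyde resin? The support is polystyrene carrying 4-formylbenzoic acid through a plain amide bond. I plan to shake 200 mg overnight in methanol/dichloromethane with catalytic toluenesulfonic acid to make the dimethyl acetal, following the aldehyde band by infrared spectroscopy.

Best answer: People often fear that acid will strip a resin, but your plain amide will survive these conditions. A subtler question arises whenever a drying agent works by reacting, because it might also divert the groups you are trying to join.

That may be why orthoformate gives only about a third of the loading that sieves do when unprotected ω-amino acids are attached to indole aldehyde resin in 3:2 acetic acid/methanol. The suggested explanations, neither proven, are that it consumes amine or turns aldehyde into acetal.

Both require an amine-aldehyde condensation to interfere with, and you have none. There is no amine to lose, and the acetal is your product. Use orthoformate, the standard reagent for this protection. Add it in excess, shake overnight, wash out the acid, and record your spectrum as planned.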